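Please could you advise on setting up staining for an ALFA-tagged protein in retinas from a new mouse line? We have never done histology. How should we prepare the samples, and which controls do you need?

Start with lightly fixed cryosections and a fluorescent anti-ALFA nanobody, which avoids anti-mouse background.

Pierce the cornea, fix in 4% PFA for 15 minutes, remove the cornea and lens, then fix for another 30 minutes. Wash, leave in 30% sucrose overnight at 4°C, freeze in OCT and cut 12 µm sections onto charged slides. A histology core can teach you on spare eyes.

Block for an hour in PBS with 5% serum and 0.3% Triton, then apply nanobody at 1:500 overnight at 4°C. Wash, add DAPI and mount. Choose a far-red dye, since photoreceptors autofluoresce.

You need an identically processed wild-type littermate, an unstained section and ALFA-transfected cells as a positive control. Freeze one unfixed retina for a western blot. If only the blot is positive, try shorter fixation or citrate retrieval.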